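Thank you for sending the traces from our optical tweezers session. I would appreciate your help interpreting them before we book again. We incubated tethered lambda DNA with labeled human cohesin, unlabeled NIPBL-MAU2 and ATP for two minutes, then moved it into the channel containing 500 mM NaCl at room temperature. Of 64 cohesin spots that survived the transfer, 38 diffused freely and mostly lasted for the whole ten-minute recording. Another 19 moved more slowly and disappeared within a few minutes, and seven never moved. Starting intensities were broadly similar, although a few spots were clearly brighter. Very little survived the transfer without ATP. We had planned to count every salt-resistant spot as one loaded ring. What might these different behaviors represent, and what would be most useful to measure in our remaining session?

The 38 long-lived, freely diffusing spots are your best candidates for topologically loaded cohesin. I would report the three classes separately, because salt resistance and ATP dependence establish neither entrapment nor one ring per spot.

The 19 slower spots probably have additional DNA contacts, perhaps through retained NIPBL-MAU2, and may be nontopologically bound complexes or loading intermediates that salt gradually removes. Bleaching alone is unlikely to explain their loss if the fast spots lasted longer under identical illumination. The seven immobile spots could be aggregates or protein stuck at DNA damage or near a bead. The brighter spots may contain several complexes.

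Before booking, compare intensity, diffusion coefficient and lifetime for each spot, and check whether the bright ones are also the immobile ones. Look for bleaching steps too, allowing for labeling efficiency, since a partly labeled dimer can bleach in one step.

I would spend most of the session testing topology. After transfer to high salt, record for a minute to classify the spots, then apply gentle flow and create a free downstream end, for example by cutting at lambda's single XhoI site. Cutting needs a lower-salt channel, so return to high salt afterwards and include a no-enzyme control. Threaded rings should slide to the end and leave there, whereas nontopological complexes should stay put or dissociate along the DNA. Cohesin and its loader can also enclose DNA in a less stable intermediate before ATP hydrolysis. Whether that survives your conditions is uncertain, so check lifetime in high salt before counting slow spots that slide off as fully loaded. If cutting is impractical, reverse the flow along intact tethers to see which spots can be pushed from bead to bead, although this is weaker evidence.

Use the remaining time to image several tethers with a tenth of the light exposure, at the same tension. Unchanged lifetimes indicate real dissociation. Finish these recordings at high power to count bleaching steps. If you already have labeled NIPBL, add it to see whether it marks the slow class.

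For now, I would describe 38 of 64 (59%) as stable, mobile, salt-resistant complexes.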